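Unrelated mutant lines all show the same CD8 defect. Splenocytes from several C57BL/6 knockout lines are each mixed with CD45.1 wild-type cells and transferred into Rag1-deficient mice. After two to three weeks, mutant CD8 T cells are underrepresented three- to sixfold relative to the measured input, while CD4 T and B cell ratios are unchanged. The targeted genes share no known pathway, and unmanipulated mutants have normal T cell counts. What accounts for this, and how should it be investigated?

The likeliest explanation is that the shared CD45.1 competitor has a CD8 advantage, making every mutant look defective. In CD45.2 Rag1-deficient hosts, even wild-type CD45.2 CD8s can lose severalfold while CD4 and B cells stay even, so those lineages cannot serve as controls. The cause is unsettled. CD45.1 CD8s may react mildly to host antigens, possibly CD45.2 itself. Conventional B6.SJL congenics also carry SJL-derived DNA around Ptprc, and particular stocks have additional variants elsewhere. Lymphopenic expansion can magnify differences that are invisible in steady-state counts.

The decisive experiment is to compete wild-type CD45.2 littermates against the same CD45.1 stock alongside the mutants, using about five hosts each and normalizing each subset to input. A similar three- to sixfold skew shows that the knockouts are unnecessary for the effect. In parallel, test wild-type and mutant cells against an independent competitor, ideally a coisogenic CD45.1 line such as JAXBoy, although any reaction to CD45.2 would remain.

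If littermates lose but purchased B6 mice do not, suspect a shared substrain background in the mutant colonies. If only mutants lose, look for a common Cre, cassette or 129-derived flanking DNA. Rejection is less likely because CD4 and B cells are spared.

Should the competitor prove responsible, reassess each mutant against littermate controls in every experiment, since the bias varies too much for a fixed correction. Confirm any remaining effect by swapping markers or transferring mutant and littermate cells into separate hosts. Dye dilution and counts in spleen, nodes and marrow on days 1 and 7 will help separate homing, proliferation and survival. To look for a responsible variant, cross to B6, test whether the advantage segregates with CD45.1 in the F2 generation, and sequence the genome with copy number analysis.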